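Stabilizing a structure does not necessarily stop its contents from washing away. Acid curing preserves polyvinyl alcohol nanofibers, yet adhesion peptides blended into them leach out in water. The fibers look perfect, but cells grip them no better than plain ones. Soaking first in strong alkali retains the peptides, for unknown reasons.

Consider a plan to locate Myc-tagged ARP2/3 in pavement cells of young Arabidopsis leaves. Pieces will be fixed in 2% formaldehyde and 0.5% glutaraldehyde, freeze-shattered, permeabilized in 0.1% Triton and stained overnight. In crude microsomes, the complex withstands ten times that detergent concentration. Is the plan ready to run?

This plan also trusts a hardening step to hold a passenger through later soaks. Aldehydes correspond to the cure, and ARP2/3 to the peptide, although the chemistry differs. Well-preserved cells could therefore appear, falsely, to contain almost none.

The plan needs changing, because detergent can extract ARP2/3 from aldehyde-fixed leaves whatever it does to microsomes. The evidence is qualitative, but the working remedy is the crosslinker MBS. Give the tissue 20 minutes in 400 µM MBS without aldehydes, then include 200 µM during an hour of aldehyde fixation. Make both baths in PIPES–EGTA–magnesium buffer with 0.05% Triton. Saponin is untested as an alternative to this step, so keep the planned 0.1% Triton, which the crosslinked complex tolerates.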